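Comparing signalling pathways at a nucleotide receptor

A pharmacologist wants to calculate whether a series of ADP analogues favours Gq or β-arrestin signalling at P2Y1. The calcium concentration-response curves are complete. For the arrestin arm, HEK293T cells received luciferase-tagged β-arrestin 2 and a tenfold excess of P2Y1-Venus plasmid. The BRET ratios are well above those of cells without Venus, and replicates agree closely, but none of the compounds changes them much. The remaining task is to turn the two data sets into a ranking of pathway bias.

First repeat the arrestin assay with receptor DNA diluted over about three orders of magnitude. P2Y1 is constitutively active, so the customary excess of receptor can recruit arrestin before any compound arrives. Agonists then have little left to recruit, and a bias calculation mistakes the lost response for low arrestin efficacy.

1. Fix arrestin DNA at a low amount that gives reliable luminescence. In six-well plates, try 100 ng with 1, 3, 10, 30, 100, 300 and 1,000 ng receptor plasmid, equalising total DNA with empty vector. These are screening amounts, not validated optima. Keep the lowest doses, since a narrow series may never leave the plateau.

2. At every level, read BRET after 15 minutes with vehicle, 10 µM ADP or 1–10 µM of the inverse agonist MRS2500.

3. Divide acceptor emission by donor emission. Net basal BRET is the vehicle ratio minus the donor-only ratio. ΔBRET is the ligand ratio minus the vehicle ratio.

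4. Read the conditions together. A high baseline that barely rises with ADP but falls with MRS2500 means too much receptor. Choose the level with the largest reproducible positive ΔBRET, probably near the low end. Reserve high expression for inverse agonist curves.

5. Confirm that donor luminescence is steady and that the baseline drops with receptor dose. Plotted against the acceptor-to-donor expression ratio, specific association saturates, whereas free acceptor gives a weak, linear signal.

6. Repeat the baseline with 0.2 U/mL apyrase to test for released nucleotides. Expect basal P2Y1 recruitment to persist. Apyrase neither replaces dilution nor fully excludes local release.

Now collect the analogue curves at the chosen level and use those to calculate bias. The evidence for this behaviour comes from tagged P2Y1 in one cell line, so titrate again whenever the receptor, construct or cells change.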